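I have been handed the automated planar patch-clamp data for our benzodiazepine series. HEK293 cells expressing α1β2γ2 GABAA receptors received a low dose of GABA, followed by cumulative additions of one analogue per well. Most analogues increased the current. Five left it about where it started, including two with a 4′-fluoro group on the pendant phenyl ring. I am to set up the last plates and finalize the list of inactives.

Repeat all five from 1 to 3000 nM, with and without 3 µM flumazenil, and look for currents below the GABA-plus-flumazenil baseline. I would normally save antagonist wells for hits, but each well reports a net effect. Potentiation at the classical site could be offsetting inhibition elsewhere, especially in my 4′-halogenated pair. Diazepam competition would not settle this, because inhibition would resemble antagonism.

I need GABA near EC10, pre-application of both drugs, and wells confirming that flumazenil abolishes diazepam potentiation. With cumulative additions, rundown could look concentration-dependent, so I will correct against time-matched vehicle wells.

For each concentration, I will calculate A = I(GABA + compound)/I(GABA) and B = I(GABA + flumazenil + compound)/I(GABA + flumazenil), across at least four independent experiments. If A stays flat while B falls progressively to a plateau whose confidence interval excludes 1, I will record unmasked inhibition, consistent with opposing actions. If both stay flat, I will record no detectable modulation and test silent binding by diazepam competition. Evidence for masking is thin, so the halogen alone decides nothing.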